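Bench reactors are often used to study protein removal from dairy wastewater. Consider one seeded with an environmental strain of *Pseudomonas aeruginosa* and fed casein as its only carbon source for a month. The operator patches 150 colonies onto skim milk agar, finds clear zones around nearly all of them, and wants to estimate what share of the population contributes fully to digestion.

Clearing gives only an upper bound, because it mainly reveals the endoprotease LasB. Casein digestion also needs the secreted aminopeptidase PaAP, which requires both LasR and RpoS. An rpoS mutant therefore clears milk while relying on its neighbors to finish the job.

To find these cells, patch every isolate onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the only nitrogen source. Include wild-type, lasR and rpoS controls. After 24 hours at 37°C, absent or marginal growth marks a probable cheater, whatever its halo. Count as provisional contributors only isolates that clear milk, grow on NAG and grow within 48 hours on 0.1% adenosine as sole carbon source, which tests LasR.

The NAG test rests on limited evidence from strain PAO1, so an environmental strain needs its own validation. Sequence rpoS and lasR in both passing and failing isolates, and grow each alone on casein. A true cheater does poorly alone but gains on a cooperator when marked and introduced at 1:99.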